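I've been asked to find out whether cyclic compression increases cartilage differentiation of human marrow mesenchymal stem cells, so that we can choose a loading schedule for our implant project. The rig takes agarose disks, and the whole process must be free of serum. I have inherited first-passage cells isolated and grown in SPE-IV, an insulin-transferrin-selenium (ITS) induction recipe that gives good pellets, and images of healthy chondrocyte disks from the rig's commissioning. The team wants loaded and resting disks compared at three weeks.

First I need to put 5% SPE-IV into the induction medium for both groups, and leave it there throughout. With the inherited recipe alone, these cells could be dying in agarose by day 10, and I'd be choosing a loading schedule from whatever remained. The good pellets and chondrocyte images can't rule that out, since neither needs the supplement. With it, the cells should survive and still differentiate. Ordering ITS+ instead would be a guess, because nobody has pinned down the protective ingredient.

My bottle will therefore hold high-glucose DMEM with SPE-IV (5%), ITS (1%), sodium pyruvate (1 mM), ascorbate-2-phosphate (50 µg/mL), dexamethasone (100 nM), penicillin/streptomycin (1%), BMP-2 (50 ng/mL) and TGF-β3 (10 ng/mL). The same medium goes in the rig.

I'll suspend 9 million cells/mL in 2% low-melting agarose and keep the 100 µL disks in 24-well plates. They get fresh medium on each of the first three days, then every two to four days.

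The 5% figure is only one lab's starting point, so I'll grow spare resting disks without it. Around day 10, I'll run live/dead staining on those and on supplemented disks from both groups, all undigested. That lets me separate a medium problem from compression damage.

On day 21, each disk gets an hour at 37°C in 500 µL of agarase at 100 U/mL. I'll add fixable viability dye, label surface integrin α10, fix, permeabilize and label procollagen IIB for the cytometer. Perhaps half the cells will read as dead, possibly from being released, so I'll gate them out without blaming the rig.

Then I'll compare the IIB-positive share of live cells between loaded and resting disks. Relying on α10 would miss converted cells, and total type II collagen would pick up nonchondrogenic IIA. Collagen may not be outside the cells yet, so bare gel won't mean failure. Long-term matrix production will need its own test before we plan implants around this.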